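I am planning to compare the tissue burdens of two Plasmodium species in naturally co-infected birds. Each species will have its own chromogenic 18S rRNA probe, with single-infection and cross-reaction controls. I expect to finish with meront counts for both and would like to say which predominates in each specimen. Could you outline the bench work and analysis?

The usual calculation divides each species' count by the two counts combined, which silently discards every meront that neither probe labels. Your controls cannot exclude that loss. In blackbirds carrying P. matutinum and P. vaughani, properly controlled species probes can together find fewer meronts than a genus probe, leaving room for the apparent minority to be the majority. This is known for one probe pair and protocol in variably preserved post-mortem tissue. Its reach into fresh material or other probes is uncertain, so build a genus comparison into every specimen.

1. Cut four serial sections at 1–2 µm, so that they sample nearly the same tissue.
2. Apply the genus probe to sections one and four, and the species probes to two and three. Process them together. You can use 1 ng probe per 100 µl, overnight at 40 °C.
3. Count several corresponding regions. Call the species counts A and B, and average the genus counts to get G.
4. Compare A + B with G, using the disagreement between genus sections as your guide to noise. Treat sparse counts as inconclusive. If the sum is too high, investigate cross-hybridization and the genus stain.
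5. If the sum is consistently too low, report the unassigned fraction, 1 − (A + B)/G. Give the first species a minimum share of A/G and a maximum of 1 − B/G.

That last step is what I would try first, although I cannot promise how well it performs in tissue. It relies on specific species probes and a genus probe that detects virtually every meront. It holds whether the gap reflects poorer sensitivity or absent targets, a question that remains open and that these counts cannot answer.

Where abundant counts match, go ahead with A/(A + B). Where they fall short, publish the range, and claim predominance only for a species whose minimum is clearly above half.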